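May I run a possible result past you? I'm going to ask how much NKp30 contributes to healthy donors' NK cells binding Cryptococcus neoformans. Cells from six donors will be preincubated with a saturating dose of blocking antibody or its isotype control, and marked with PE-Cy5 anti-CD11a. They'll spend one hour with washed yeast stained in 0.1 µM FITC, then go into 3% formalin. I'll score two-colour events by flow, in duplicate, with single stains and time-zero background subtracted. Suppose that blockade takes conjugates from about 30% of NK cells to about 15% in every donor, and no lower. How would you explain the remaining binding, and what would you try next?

Let's follow a conjugate from its ingredients to the dot on the plot. We start by attaching FITC to amines on the yeast, which could alter a ligand or harm the cell. To explain our result, labelling would have to create or destroy a sizeable share of the binding. At 0.1 µM the modification should be light, and the glucans and capsular polysaccharide offer few amines. Both arms also get the same yeast, so this is unlikely to matter.

Next, could green signal reach an NK cell without a yeast attached? Washing removes free dye, and the rest is largely covalently bound. Shed material should be dim beside a whole yeast, so we gate at intact-yeast brightness. Chance coincidences in the cytometer are largely covered by our time-zero subtraction. Neither plausibly supplies 15% of NK cells.

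Then we ask which contacts get left behind. Anti-CD11a could hinder LFA-1, and weak pairs may separate before formalin secures them. Those losses could lower the absolute counts, but the label and handling are shared, and they would not manufacture the remainder. We are measuring stable contacts at one hour in CD11a-labelled cells.

So we can take the result at face value: about half of the conjugate formation depends on NKp30 under these conditions. With a saturating block, the rest most likely reflects other receptors engaging the yeast, although the contributions need not be additive and an antibody can leave part of a binding surface exposed. Next we would block candidates such as β1 integrins, CD18 and NKp46, alone and with anti-NKp30, using a non-integrin NK marker for those comparisons. NKp30 knockout would confirm that the remainder is independent of it, and a colony-count assay would show whether the remaining contacts lead to killing.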